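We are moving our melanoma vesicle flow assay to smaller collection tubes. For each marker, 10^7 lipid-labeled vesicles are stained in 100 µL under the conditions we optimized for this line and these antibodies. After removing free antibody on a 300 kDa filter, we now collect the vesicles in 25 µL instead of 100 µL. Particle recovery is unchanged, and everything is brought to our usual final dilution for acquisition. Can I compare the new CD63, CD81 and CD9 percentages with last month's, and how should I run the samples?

Yes, compare them as usual. Volume becomes a concern when it is reduced during antibody incubation. At a fixed antibody concentration and vesicle number, that can lower CD63 positivity roughly fourfold while sparing CD81 and CD9, and doubling the antibody may not restore it. Your reduction comes after staining is finished and free antibody has been removed. The binding reaction is the same as last month's, so there is no reason to optimize it again.

1. Count the labeled vesicles and put 10^7 into each 100 µL reaction, using your established antibody concentrations. The mass needed in nanograms is the concentration in µg/mL multiplied by the volume in µL, so 10 µg/mL requires 1,000 ng.
2. Prepare isotype controls at matching concentrations, along with antibody-only tubes containing no vesicles.
3. Incubate for your established time. The usual choice is 45 minutes at room temperature, with mixing and protection from light.
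4. Wash samples and controls on the 300 kDa filters, collect in 25 µL, and bring them to the normal acquisition dilution.
5. Trigger on the membrane dye with the same instrument settings as before. Keep aborted events under 5%, and check that event counts fall in proportion when you dilute a sample.
6. Treat a stained aliquot with detergent. Its positive events should vanish, and the antibody-only tubes should contain very few.
7. Set each gate from its isotype. Divide the marker-positive vesicle events by all dye-positive vesicle events and multiply by 100.
8. Compare the percentages directly with the earlier runs, using independent preparations as replicates and applying no correction for collection volume.

Describe the results as percentages positive under your staining conditions, since even an optimized reaction may not label every CD63-bearing vesicle. Revisit the optimization if you later change the incubation volume, vesicle input, clone, conjugate, membrane label or cell source.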